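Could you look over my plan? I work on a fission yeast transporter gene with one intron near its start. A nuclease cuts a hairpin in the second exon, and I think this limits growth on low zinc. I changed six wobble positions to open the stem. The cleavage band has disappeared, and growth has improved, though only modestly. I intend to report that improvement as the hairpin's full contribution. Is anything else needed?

Yes. Your substitutions may have created a 3′ splice site that pairs with the intron's donor and sends transcripts into decay. Rescue would then understate cleavage's role, even with cutting abolished.

Scan the edit for a new pyrimidine-adenine-guanine motif, especially after a pyrimidine-rich stretch. Compare a small in-frame hairpin deletion that blocks cleavage and preserves transporter function. Then disable the donor, alone and in both alleles. If the deletion rescues better, and donor loss closes the gap while doing little alone, suspect added splicing. Estimate from an allele showing no new junctions by RT-PCR.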